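An immunologist would naturally assume that an identical vaccine yields equally potent antibodies in the next batch of rabbits. Yet their power to inhibit parasites, per unit of specific antibody, can differ between batches. Nobody knows why, and reassaying one batch's sera won't reveal it.

Likewise, people measuring fusion between two vesicle populations can get a strong signal repeatedly, then a weak one after swapping which population carries which probes, possibly because dye transfers without fusion. In both fields, the repeats leave an influential condition untouched.

Now try a prediction.

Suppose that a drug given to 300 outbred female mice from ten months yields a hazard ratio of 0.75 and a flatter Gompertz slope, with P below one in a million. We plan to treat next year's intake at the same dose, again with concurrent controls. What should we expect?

That tiny P value comes from a single batch, like the sera, under a single arrangement, like the probes. So expect more movement in the slope than its interval suggests, in a direction we can't predict. The benefit might even reappear as lower baseline mortality, probably because the two fitted parameters compensate for each other.

Concurrent controls rescue the vaccine comparison, but they don't secure this label. The hazard ratio can replicate while the split changes sharply. Fit each year separately, and divide the difference between their slope effects by the square root of their summed squared standard errors. Do likewise for baseline. Classify the drug only if the effect returns with similar direction and size.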